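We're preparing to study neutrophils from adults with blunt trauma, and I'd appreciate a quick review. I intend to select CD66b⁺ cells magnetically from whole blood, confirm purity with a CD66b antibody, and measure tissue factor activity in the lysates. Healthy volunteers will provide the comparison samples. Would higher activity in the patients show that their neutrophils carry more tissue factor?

Check for monocytes before concluding that. In adults with surgical sepsis, EasySep CD66b selection from fresh blood mononuclear cells recovers CD66b-dim CD14⁺ monocytic cells together with granulocytes. That may not extend to whole blood in trauma, but if it does, you could be measuring monocyte tissue factor.

Stain a few patient and volunteer products for CD14 plus CD66b. If the monocytic share is too small to affect activity, continue and keep monitoring CD14. Otherwise, report the activity as coming from mixed cells. For a neutrophil claim, try sorting CD66b-high CD14⁻ cells, and use them once composition, recovery and activation check out.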